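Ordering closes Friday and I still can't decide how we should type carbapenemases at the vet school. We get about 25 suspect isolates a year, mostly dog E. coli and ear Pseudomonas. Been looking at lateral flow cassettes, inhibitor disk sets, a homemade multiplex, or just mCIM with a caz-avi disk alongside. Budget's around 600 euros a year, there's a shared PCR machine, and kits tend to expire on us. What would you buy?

I'd buy meropenem and ceftazidime-avibactam disks for mCIM and screening, plus primers for a published multiplex covering OXA-48-like, NDM, KPC, VIM and IMP. Frozen primer aliquots last for years, which solves your expiry problem. Allow roughly 300 to 400 euros for primers, master mix and gel supplies, and ask your reference laboratory for positive controls.

Run mCIM as isolates arrive, using a 10 µg meropenem disk in 2 mL of tryptic soy broth for four hours, with a 1 µL loopful for E. coli and 10 µL for Pseudomonas. Most ear Pseudomonas will be negative, since porin loss and efflux usually explain their resistance. Then PCR the positives, indeterminates and any E. coli with high-level temocillin resistance, because mCIM can miss weak OXA-48 variants.

Ceftazidime-avibactam resistance in an mCIM-positive E. coli suggests a metallo-enzyme, but the disk can't separate KPC from OXA-48 and is less informative in Pseudomonas. Some metallo-enzyme producers in both species test susceptible to this drug, so let the PCR decide the type.

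Cassettes are the better buy if nobody has time to validate the PCR or clinicians need same-day typing, though one box could take most of your budget, so get the expiry date before ordering. I'd skip the inhibitor sets, as you'd need different combinations for the two organisms and would discard much of each.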